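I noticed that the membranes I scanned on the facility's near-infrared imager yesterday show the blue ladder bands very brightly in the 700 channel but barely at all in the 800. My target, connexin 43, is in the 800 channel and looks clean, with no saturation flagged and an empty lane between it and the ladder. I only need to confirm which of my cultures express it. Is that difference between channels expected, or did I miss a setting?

That's expected, and you didn't miss a setting. The blue dyes on prestained ladders absorb red light and fluoresce strongly in the 700 channel, but are barely excited by the laser used for the 800. With a clean, unsaturated signal and an empty lane beside the ladder, there's no need to rescan.

Overlay the two channels to size your bands, adjusting each channel's display brightness separately. Connexin 43 runs at roughly 40 to 45 kDa, often as two or three close bands because of phosphorylation, and you can score cultures with that signal as positive. Before calling one undetectable, just check that its lane has a comparable loading control or total protein signal.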